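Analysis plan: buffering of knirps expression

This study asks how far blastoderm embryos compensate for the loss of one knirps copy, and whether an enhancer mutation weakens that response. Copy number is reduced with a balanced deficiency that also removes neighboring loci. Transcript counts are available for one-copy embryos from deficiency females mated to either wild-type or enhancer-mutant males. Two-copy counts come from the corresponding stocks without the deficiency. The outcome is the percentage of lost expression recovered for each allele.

Before estimating recovery, we will add crosses in which the father supplies the deficiency. The existing comparison changes maternal genotype together with copy number. Eggs from deficiency females may support higher transcription even of a zygotic gene, which could make partial buffering seem complete.

1. We will list the deleted genes and note any with maternal functions.
2. For each allele, deficiency males will be mated to females of the genotype that produces its two-copy controls. These crosses will provide the primary estimates.
3. The original direction will be repeated alongside them for both alleles, since using one direction consistently can still bias both absolute ratios.
4. For every cross, we will calculate R = one-copy mean / two-copy mean and recovery = 100 × (2R − 1). Bootstrapping embryos will give intervals for each R and for the difference between directions.
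5. If the directions differ, we will present both and draw conclusions from the paternal deficiency.

Evidence for this parental effect is narrow, and the balancer may contribute, so we will assume neither its size nor its sign.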